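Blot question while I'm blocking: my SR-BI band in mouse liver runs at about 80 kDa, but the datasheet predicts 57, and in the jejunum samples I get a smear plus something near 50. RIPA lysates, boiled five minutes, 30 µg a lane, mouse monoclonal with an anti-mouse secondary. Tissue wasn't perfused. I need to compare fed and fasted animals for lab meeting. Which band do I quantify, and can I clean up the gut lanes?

Quantify the 80 kDa band. SR-BI is heavily glycosylated and normally runs at about 82 kDa, while 57 is the prediction for the bare polypeptide. The band near 50 is most likely endogenous IgG heavy chain, which your anti-mouse secondary detects in unperfused tissue. Gut also contains plenty of its own immunoglobulin.

For the jejunum, I'd work through these in order:

1. Check for immunoglobulin today. If you have a spare strip or duplicate blot, incubate it with secondary alone, and anything that appears isn't SR-BI. For the membrane now blocking, use a light-chain-specific secondary or one that recognises only native IgG, if you can borrow one. Otherwise, a knockout-validated rabbit anti-SR-BI avoids the problem.

2. Reduce aggregation. Boiling can smear membrane proteins upwards, so compare your usual treatment with fresh aliquots heated at 70 °C for ten minutes or 37 °C for thirty, in reducing sample buffer. Spin the lysates hard first and avoid the fat layer, especially from fed animals.

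3. Limit proteolysis. A downward smear that depends on the primary suggests degradation, which is common in jejunum. Next time, flush immediately with ice-cold PBS containing protease inhibitors, scrape the mucosa and snap-freeze it. Already degraded lysates can't be rescued.

4. Test for glycosylation if a broad band remains. PNGase F should collapse real SR-BI to roughly 55 to 57 kDa. Use the rabbit antibody for this, since the product runs close to heavy chain.

If the gut signal is still weak, a crude membrane or brush border preparation will enrich it and remove much of the immunoglobulin. Sample the same segment in every mouse, because expression falls along the intestine.

For lab meeting, run fed and fasted samples on the same gel, use unsaturated exposures and normalise to total protein, since housekeeping proteins can shift with fasting. Present the liver numbers, and call the jejunum preliminary unless you can resolve a clear band near 80.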